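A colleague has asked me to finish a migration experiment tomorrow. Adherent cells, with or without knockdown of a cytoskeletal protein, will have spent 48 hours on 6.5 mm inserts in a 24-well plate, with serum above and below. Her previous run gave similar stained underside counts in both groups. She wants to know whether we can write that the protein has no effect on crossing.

Before anything goes in the bin, I need to save the plate. Over two days with serum on top, cells can cross and then fall off, and this knockdown could loosen their grip. Extra arrivals and extra departures would leave the membranes looking identical.

I will lift the inserts gently and count the undersides. Next I will pellet the lower medium and count viable floaters. Then I will fix each floor in 70% ethanol, wash gently twice with PBS, and count about eight random fields at 100×, or the whole floor if cells are patchy.

Each field mean gets multiplied by surface area over field area. The floor is 1.9 cm² and the membrane 0.33 cm², so adding raw counts would shortchange the floor about sixfold.

My comparison will be underside plus floor plus floaters, with attached and detached cells also shown separately. If that total rises, more cells accumulated beyond the membrane, though I must check division and viability before crediting crossing. Her earlier membranes alone tell me only how many stayed attached.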